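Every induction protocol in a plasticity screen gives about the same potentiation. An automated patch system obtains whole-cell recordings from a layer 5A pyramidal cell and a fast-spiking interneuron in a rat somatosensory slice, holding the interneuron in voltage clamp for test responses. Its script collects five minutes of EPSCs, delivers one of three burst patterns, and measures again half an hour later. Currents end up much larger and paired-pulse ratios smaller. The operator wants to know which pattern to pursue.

Reporting presynaptic long-term potentiation would credit the bursts with a change that may occur without them. At this connection, whole-cell dialysis of the pyramidal cell appears to raise release, even with chelator-free solution. Responses can nearly double in 20–30 minutes, just the interval the script spans. Clamping the interneuron does nothing to stop presynaptic dialysis.

1. Recover both break-in times from the instrument log, and replot the currents against each. Include any time spent finding a partner.

2. Run the script for 50 minutes with induction switched off, testing with spike pairs every 7–10 seconds. Match the age and connection type. Layer 2/3 pairs are an unsuitable control because they do not drift this way. The rough size above applies to room-temperature recordings with gluconate, so establish your own.

3. Scale five-sweep means to the closing ten minutes to see where growth ends. Compare each pair's early and late failures and mean EPSC2 / mean EPSC1. If both drop without induction, release is probably rising on its own. Judge failures in pairs that started out unreliable.

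4. Swap partners before changing solutions, since postsynaptic effects can mimic these signs. After holding an interneuron for 45 minutes or more, patch a new connected pyramidal cell. In separate runs, retain the pyramidal cell and take a new interneuron. Growth that returns only with a new pyramidal cell points to a presynaptic source, which postsynaptic spermine is unlikely to cure. This is the expected outcome, but it rests on little evidence.

5. Reprogram the baseline to begin 30 minutes after the responsible cell's break-in. Require 50–100 flat sweeps before induction, and reject access resistance changes exceeding 15%.

6. Compare each pattern with no-induction controls at the same dialysis time, listing early and plateau values separately. Long recordings can also impair plasticity, so compare early inductions with their own time-matched controls too. Pursue a pattern only if its effect exceeds the untreated change.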